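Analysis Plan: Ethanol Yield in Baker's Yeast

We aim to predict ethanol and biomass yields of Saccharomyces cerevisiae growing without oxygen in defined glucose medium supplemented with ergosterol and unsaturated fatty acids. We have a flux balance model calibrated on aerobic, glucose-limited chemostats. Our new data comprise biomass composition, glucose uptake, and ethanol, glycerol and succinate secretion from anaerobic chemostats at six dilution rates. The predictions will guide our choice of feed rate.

The calibration cultures were respiring, so fitted ATP maintenance may conceal respiratory errors that closing oxygen would leave behind. In E. coli, total maintenance is around 70 mmol/gDW/h during fast aerobic growth, but around 20 and nearly growth-independent anaerobically. Yeast requires its own values.

We will close oxygen, fix measured growth and succinate secretion, and find the maintenance total at which minimum glucose uptake matches each chemostat. The slope and intercept against growth rate will replace both aerobic parameters. Because findings differ between laboratories and may not extend to yeast, we will check withheld ethanol and glycerol rates.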